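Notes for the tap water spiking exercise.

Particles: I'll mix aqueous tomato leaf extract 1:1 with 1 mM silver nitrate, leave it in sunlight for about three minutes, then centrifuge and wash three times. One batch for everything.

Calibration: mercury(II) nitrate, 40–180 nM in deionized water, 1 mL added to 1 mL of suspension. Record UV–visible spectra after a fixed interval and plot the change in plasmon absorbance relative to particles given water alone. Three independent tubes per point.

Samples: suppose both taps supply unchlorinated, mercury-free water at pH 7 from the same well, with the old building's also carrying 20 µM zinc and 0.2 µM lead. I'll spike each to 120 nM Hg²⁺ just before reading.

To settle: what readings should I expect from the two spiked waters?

Following a mercury ion through the procedure, its first chance to go astray is while it waits in the spiked water, where it could stick to the tube or bind organic matter. Spiking just before reading leaves little time for wall losses, and clear well water usually holds little organic matter. The ion will pick up hydroxide or chloride, but these ligands exchange quickly, so it can still reach a particle, take electrons from silver and deposit there. It should therefore damp the plasmon much as it does in your standards.

In the old building's water it has company, and I wondered whether that could mimic or mask it. After mixing, the particles meet 60 nM mercury, 10 µM zinc and 0.1 µM lead. The zinc excess looks large, but both zinc and lead ions are far too weak as oxidants to take electrons from metallic silver. They could bind the leaf-derived coating, but to matter they would have to seal the surface or bridge particles together. A loose organic coat carrying some zinc should remain permeable to mercury, and aggregation by divalent ions usually needs roughly hundreds of micromolar or more. Neither effect is likely at these levels.

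The particles also meet the well's calcium and magnesium, which your standards lack. Very hard water could cause some aggregation, seen as a broader band with a red tail, but the coating, twofold dilution and a short reading interval all work against it. Any such shift would be shared by both taps, and an unspiked portion of each would reveal it.

Expect both waters to read close to 120 nM, within the scatter of your calibration, with no meaningful difference from the zinc and lead. Since standards and samples receive the same 1:1 dilution, read the concentration directly from the curve without correcting for it.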